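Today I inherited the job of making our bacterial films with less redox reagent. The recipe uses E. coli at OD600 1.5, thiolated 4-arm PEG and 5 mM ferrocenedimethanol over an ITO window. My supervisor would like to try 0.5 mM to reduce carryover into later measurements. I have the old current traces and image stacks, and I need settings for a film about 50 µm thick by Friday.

The natural first move is to integrate an old trace and run the dilute mixture to that charge. But that assumes each coulomb makes the same amount of gel. Live cells probably reduce the oxidized mediator, sending it back to carry more current without joining any thiols. Crosslinking then follows supply rate minus consumption rate, and if that difference is nearly zero, waiting buys me little. I should expect poor films below about 2 mM, and my low OD will not protect me.

So I will settle concentration first. With cells present, I will try 0.5, 2, 3 and 5 mM at +0.8 V for 15, 60 and 120 s, keeping the settling delay fixed. Labeling about 0.1% of the PEG will let me measure the rinsed gel itself. Each concentration gets its own plot of thickness against Q = ∫I dt, and a flat plot means I need more mediator.

My fallback is 5 mM for a little under a minute, followed by thorough rinsing. Runs far beyond two minutes at low concentration are untested, so I will not stake Friday on them.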